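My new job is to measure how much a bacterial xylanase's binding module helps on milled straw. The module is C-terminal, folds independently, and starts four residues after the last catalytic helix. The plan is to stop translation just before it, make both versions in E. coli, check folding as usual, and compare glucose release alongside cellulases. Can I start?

I'm deleting a single part, so I should ask what stays attached. Leftovers can handicap a protein and make the deleted part look too important. With these enzymes the candidate is a glycosylated linker, which can make a truncation worse on biomass than the bare domain. The evidence is mixed, so anyone with such a linker should test both cuts.

But that requires a linker, and I have just four residues between helix and module. They are the margin I'd keep for stability anyway. My deletion already is the bare domain.

I'll go ahead with the two proteins, titrate by moles over a hundredfold range, and report the ratio of doses giving equal glucose.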